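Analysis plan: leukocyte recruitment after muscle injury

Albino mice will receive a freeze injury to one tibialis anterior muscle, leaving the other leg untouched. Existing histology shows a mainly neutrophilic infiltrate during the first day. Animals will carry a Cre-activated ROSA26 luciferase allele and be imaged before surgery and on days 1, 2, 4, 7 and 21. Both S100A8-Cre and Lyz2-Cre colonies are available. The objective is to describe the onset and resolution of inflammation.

**1. Driver selection.** Lyz2-Cre (LysM-Cre) is the provisional choice, and contrast in the intact animal will decide the matter. Neither specificity nor cell abundance ensures detection, because surrounding tissue also emits light. In the inflamed eye, S100A8-Cre can give a false negative even when most leukocytes are neutrophils. The cause is unproven and the evidence narrow, so both lines will be piloted in muscle.

**2. Acceptance.** A line will qualify if the outcome in step 5 rises above baseline and skin-incision sham values and follows the time course from flow cytometry of parallel animals. The main cohort will not be bred until a line qualifies.

**3. Eligibility.** Mice whose baseline leg signal lies more than two standard deviations from their genotype's mean will be excluded before surgery.

**4. Acquisition.** Luciferin from one aliquoted lot will be given ten minutes before imaging. Both legs will be clipped identically, and the feet and tail covered. Four exposures will be averaged, beginning at three minutes and adjusted for brightness in the pilot. Fixed regions will cover each muscle and the fur on the head.

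**5. Primary outcome.** For every mouse and session:

D = (injured leg flux − uninjured leg flux) / fur flux

Subtraction removes background shared by the legs, and division adjusts for overall brightness that day. Raw change from baseline will not be used, because uninjured tissue can itself brighten severalfold. D will be plotted by animal and compared with sham over time.

**6. Absent contrast.** Injury will be confirmed histologically, and freshly excised muscles imaged without overlying tissue. A difference seen only after excision will suggest masking and will not qualify the line for live imaging.

**7. Interpretation.** Lyz2 signal will be reported as relative myeloid signal, with neutrophil proportions measured by cytometry. It will not be converted to cell counts or attributed solely to muscle, since the overlying wound may contribute.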